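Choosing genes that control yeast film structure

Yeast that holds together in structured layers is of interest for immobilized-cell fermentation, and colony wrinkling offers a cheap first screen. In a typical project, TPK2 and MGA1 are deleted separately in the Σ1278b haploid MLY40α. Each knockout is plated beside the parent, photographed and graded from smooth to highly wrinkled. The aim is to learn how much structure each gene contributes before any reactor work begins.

Begin by changing the parent. MLY40α carries a RIM15 nonsense allele, 1216G>T, which ends the protein at codon 406, before its kinase domain. The strain looks nearly normal, yet the defect greatly strengthens tpk2Δ and mga1Δ, which otherwise alter colonies little. Plating the parent alongside cannot correct for this, because the interaction appears only after the deletion is added.

1. Sequence RIM15 in your stocks. The nominally congenic partner, MLY41a, should be intact.
2. Build the deletions in that verified parent, and relabel the MLY40α knockouts as double mutants.
3. Grow knockouts and parent together on yeast extract and peptone agar with 0.5% glucose, and grade them blind on day six.
4. Keep ploidy and mating type constant. In this lineage, diploids are largely smooth, and MATα colonies are somewhat plainer even with functional RIM15.

The evidence for the interaction is qualitative, so check it by restoring RIM15 in an original knockout, which should regain much of its wrinkling. Film formation in a reactor needs its own test.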